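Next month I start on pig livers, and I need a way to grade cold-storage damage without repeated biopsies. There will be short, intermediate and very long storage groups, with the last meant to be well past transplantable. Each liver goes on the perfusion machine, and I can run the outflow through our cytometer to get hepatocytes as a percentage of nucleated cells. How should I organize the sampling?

The opening flush is tempting, since it ought to hold whatever came loose in storage. But in cold-stored rat livers perfused at 21 °C, its hepatocyte share is about eightfold lower after three days than after one, so the worst organs look healthier than the middling ones. In rats, diverting the first 100 ml and then sampling 400 ml recirculated for 3 hours gives the right order.

Neither the reversal nor the fix can be assumed in pigs, so I need a pilot with a few livers at known moderate and severe injury. I'll keep the first effluent separate, recirculate a volume suited to the organ, and measure hepatocyte share, absolute hepatocyte count and aspartate aminotransferase (AST) in both fractions.

If the early share runs backwards but the count doesn't, other cells are diluting it. If both run backwards while early AST is higher in the severe group, the early count is missing real damage. Either way, I'll adopt the recirculated fraction if it restores the order, and report counts beside shares. The pilot goes first on the schedule.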